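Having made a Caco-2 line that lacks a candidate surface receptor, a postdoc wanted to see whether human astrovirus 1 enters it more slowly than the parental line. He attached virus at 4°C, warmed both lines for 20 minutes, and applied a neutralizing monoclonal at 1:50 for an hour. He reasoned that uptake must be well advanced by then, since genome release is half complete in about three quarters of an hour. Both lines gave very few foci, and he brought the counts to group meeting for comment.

First measure when half the virus escapes this monoclonal in parental cells. Add it after 0, 30, 60, 120, 180 and 240 minutes of warming, with dilution, duration and temperature unchanged throughout. The zero wells should be virtually blank. Plot foci with antibody over foci without, and read off the crossing at 0.5. Add earlier points if the first warmed sample overshoots, and later ones if the curve has not leveled off.

His reasoning orders the physical events correctly, but antibody escape can lag behind genome release. Expect roughly an hour with a monoclonal and perhaps two with serum. These guides come from very few reagents, which is why he needs his own curve. At 20 minutes, even parental cells probably allow too little escape to expose a defect.

He should then compare both lines at the measured midpoint, each relative to its own antibody-free wells. A smaller fraction in the knockout suggests delayed entry. He can confirm that by comparing fold changes in half-time with a neutral red assay.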